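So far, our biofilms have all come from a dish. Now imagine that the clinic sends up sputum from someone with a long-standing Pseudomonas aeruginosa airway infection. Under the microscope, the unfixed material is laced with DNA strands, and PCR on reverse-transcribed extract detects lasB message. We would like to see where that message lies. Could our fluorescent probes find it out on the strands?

They can, once you open a way in. The strands themselves cover the RNA, so untouched sputum stays almost dark. Split the specimen and, before hybridising, give portions 0, 0.02, 0.05 or 0.1 mg/mL RNase-free DNase I for thirty minutes at 37°C. The right dose can brighten the signal roughly tenfold, whereas around 0.4 dissolves your sample. Keep the mildest one showing clear labelling on unbroken strands. Experience with sputum is still slim, so verify this on your own material, alongside a scrambled probe given identical treatment.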